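Two hours on ice can strip mouse blood of most of its plasma arginine, probably because arginase keeps converting it to ornithine. The analysis then describes the tube instead of the animal that supplied it.

Likewise, the permanently bonding proteins SpyCatcher and SpyTag can apparently keep joining after boiling in detergent, possibly through refolding, so stored samples overstate coupling. In each case, a reaction outlasts the treatment meant to end it.

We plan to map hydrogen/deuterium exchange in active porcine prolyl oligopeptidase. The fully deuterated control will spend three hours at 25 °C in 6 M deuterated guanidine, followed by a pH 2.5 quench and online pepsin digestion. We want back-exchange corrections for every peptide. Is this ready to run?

Here too, a reactive sample waits under a treatment assumed to stop it.

| Sample | Trusted stop | What dwindles |
|---|---|---|
| Blood | Ice | Arginine |
| Spy partners | Boiling | Uncoupled protein |
| Control | Guanidine | Intact enzyme |

Despite preferring short substrates, this enzyme can cleave itself in guanidine, probably as active molecules attack unfolded ones. Some peptides containing proline or alanine disappear, taking their corrections with them.

So the plan needs changing. Prompt processing helps the other samples, but exchange takes time. Instead, pretreat one portion with a tight-binding active-site inhibitor, starting at 13-fold molar excess for 30 minutes at 25 °C, and confirm inhibition before adding guanidine. Use it for the vulnerable peptides. Prepare an uninhibited control too, because a covalent inhibitor can hide the catalytic peptide.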